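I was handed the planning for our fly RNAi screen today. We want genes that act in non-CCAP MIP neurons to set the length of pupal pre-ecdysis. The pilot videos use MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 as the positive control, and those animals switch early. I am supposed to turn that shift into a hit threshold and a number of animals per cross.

My threshold depends on how well the ecdysis-starting cells in abdominal neuromeres 1–4 were spared. CCAP-Gal80 sounds right, but it lets some MIP-Gal4 activity through there, which might shrink the apparent advance. Those cells co-express bursicon, and Burs-Gal80 or Pburs-Gal80 blocks this driver more completely. I'll rerun the pilot with Pburs-Gal80 before fixing any numbers, remembering that it should miss neuromeres 8–9. The support is qualitative and larval, and the timing bias is unmeasured, so I'll also confirm that MIP-driven GFP disappears from the critical CCAP-stained cells at pupal ecdysis.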